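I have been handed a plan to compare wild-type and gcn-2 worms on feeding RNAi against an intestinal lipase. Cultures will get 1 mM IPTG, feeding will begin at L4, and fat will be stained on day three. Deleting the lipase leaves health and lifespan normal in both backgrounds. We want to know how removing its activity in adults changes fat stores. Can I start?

Two genotypes under full-strength knockdown make me pause. When the target is vital, severe depletion can erase a difference in tolerance, probably because no protective response can cope with it. That is why gcn-2 comparisons on rrt-1 synthetase RNAi need titrating from around 0.25 mM IPTG: at 1 mM, mutant and wild type can die equally fast.

But that requires a target whose loss overwhelms the animal. Both of my backgrounds live normally with no copy of this gene, so even perfect silencing cannot push them to a shared early death. I want the activity gone, and weaker induction would only risk leaving some behind.

I will go ahead at 1 mM as written, with the usual empty-vector controls.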